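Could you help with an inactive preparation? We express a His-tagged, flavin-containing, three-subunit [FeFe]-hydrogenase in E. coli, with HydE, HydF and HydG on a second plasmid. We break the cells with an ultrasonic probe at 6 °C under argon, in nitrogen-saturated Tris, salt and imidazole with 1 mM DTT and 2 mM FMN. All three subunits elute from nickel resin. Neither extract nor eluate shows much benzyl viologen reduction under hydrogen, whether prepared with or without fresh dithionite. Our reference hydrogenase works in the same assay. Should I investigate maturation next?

Yes. I would hold off if you had used a detergent cocktail, since that treatment can yield a multisubunit hydrogenase that purifies well but hardly works. Your cells were already sonicated cold, under argon, with DTT and FMN, so that explanation does not apply. You have also checked dithionite and shown that the assay works. Go ahead with ordinary maturation troubleshooting.

1. Verify both plasmids by sequencing, and confirm that cells still carry the maturase plasmid at harvest. E. coli cannot build the complete active site by itself.

2. Look for HydE, HydF and HydG in the soluble and insoluble fractions, by immunoblot or mass spectrometry if the gel is ambiguous. If one is missing, check its promoter and induction. If one is insoluble, try less inducer or a lower temperature.

3. Review the culture conditions. Cells should be anaerobic throughout induction and have enough iron and cysteine for cluster assembly.

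4. Express a hydrogenase known to mature in this system, such as CpI, with the same helper plasmid. Active control enzyme points to a problem specific to your complex. An inactive control points to the shared maturases, growth conditions or handling.

5. Change one factor at a time, keeping your present extraction procedure so that the preparations remain comparable.

6. Measure activity per milligram in each extract and eluate. Follow benzyl viologen reduction at 578 nm and 37 °C in hydrogen-saturated buffer, starting with about 20 µg of purified protein, and subtract the rate in nitrogen-saturated buffer. Confirm any improvement by hydrogen evolution from reduced methyl viologen.

If the control matures and your complex remains inactive, try maturases from a closer relative of its source organism, then consider moving the tag. Once dye activity appears, test the physiological partners separately.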